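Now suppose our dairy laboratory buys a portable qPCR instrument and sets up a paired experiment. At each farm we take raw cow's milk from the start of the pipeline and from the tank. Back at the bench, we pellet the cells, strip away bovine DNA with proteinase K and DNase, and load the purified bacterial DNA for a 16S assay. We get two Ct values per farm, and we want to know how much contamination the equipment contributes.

Casein clots around the bacteria when you spin untreated milk, whichever instrument reads the DNA later. So chelate first. Both samples get 3 mL of half-molar EDTA, pH 8.0, and 2 mL TE per 45 mL, and then you centrifuge. Couldn't you just rinse the pellet with ample EDTA? Plausible chemistry, but with this depletion procedure, expect to lose roughly two-thirds to three-quarters of your signal, nearly two cycles. That figure is still tentative, so divide one milk into replicates and try both ways yourselves.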